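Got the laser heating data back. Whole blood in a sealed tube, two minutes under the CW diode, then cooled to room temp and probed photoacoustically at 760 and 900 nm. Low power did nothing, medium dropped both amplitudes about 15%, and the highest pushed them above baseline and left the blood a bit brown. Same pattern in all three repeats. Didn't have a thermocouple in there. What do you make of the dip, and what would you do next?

My best guess is that the dip reflects hemolysis, perhaps with early protein denaturation. Lysis can lower near-infrared amplitude in whole blood even though all the hemoglobin remains, possibly through reduced scattering. The browning and rise suggest methemoglobin and coagulation then take over. Oxygenation alone would move 760 and 900 nm in opposite directions.

1. Repeat medium power alongside an unheated tube, reading before and after mixing. Recovery points to cell redistribution or bubbles.
2. Spin both down. Red supernatant shows hemolysis, and a 630 nm peak in a cleared lysate indicates methemoglobin. The effect's size is uncertain, so assay the lysed fraction and probe unheated blood mixed with its own lysate to match. A similar dip means lysis suffices.
3. Heat aliquots in a water bath for two minutes at 45 to 75 °C in 5 °C steps, then cool and probe. Reproducing the pattern shows that heat alone suffices.
4. Laser-heat lysed blood. If the dip disappears, intact cells are involved.

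Add a fine thermocouple just outside the beam, since direct illumination inflates its reading.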